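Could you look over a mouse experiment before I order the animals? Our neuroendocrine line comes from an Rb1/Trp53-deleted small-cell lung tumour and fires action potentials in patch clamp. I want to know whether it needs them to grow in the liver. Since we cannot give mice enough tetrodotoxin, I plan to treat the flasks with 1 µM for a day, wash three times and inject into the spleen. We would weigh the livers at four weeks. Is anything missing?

The most important change is to keep the cells inhibited while the tumours grow. Your washes remove the blocker from cells that have had a day to compensate for it, and they may then become hyperactive. You could get larger tumours and wrongly decide that firing holds them back. Injecting quickly is unlikely to help, since the rebound can happen inside the mouse.

1. Begin with colony assays comparing vehicle, 1 µM tetrodotoxin throughout, and your treatment followed by washing. Expect fewer colonies under continuous block and more after washing. Include a non-excitable line, which should be unaffected. Short-term viability can miss both effects.
2. Blot for phospho-CREB, an activity marker, before treatment, during block and at several times after washing. A rise above baseline suggests rebound, which you can check on your patch rig.
3. Express luciferase and the ligand-gated chloride channel PSAM4-GlyR in the line. Confirm that its ligand, uPSEM817, suppresses firing, because that depends on the cells' chloride gradient.
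4. Record after withdrawing the ligand too. If activity overshoots, shorten the gaps in the dosing schedule below.
5. Set up four groups of mice, receiving cells with or without the channel, each followed by ligand or vehicle. Give uPSEM817 intraperitoneally at 0.3 mg/kg, five days a week, and follow the tumours by bioluminescence.
6. Start on day three after injection, since your question concerns outgrowth. A question about seeding would require inhibition from injection onward.

You can conclude that firing promotes growth if verified inhibition slows the channel-bearing tumours while neither channel nor ligand alone has an effect. Extra colonies after washing would fit that conclusion.

Run a pilot to estimate the effect size, because the animal evidence is thin. Rebound firing has been inferred from signalling and growth, and its duration is unknown, so you cannot rely on resting the cells before injection.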